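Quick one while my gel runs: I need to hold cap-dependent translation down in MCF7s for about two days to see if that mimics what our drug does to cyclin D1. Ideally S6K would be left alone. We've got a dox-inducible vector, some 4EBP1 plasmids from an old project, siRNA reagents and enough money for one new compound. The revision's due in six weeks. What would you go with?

I'd put nonphosphorylatable 4EBP1 (T37A/T46A/S65A/T70A) into your dox vector. It sequesters eIF4E without inhibiting mTORC1, so S6K should stay active. Wild-type 4EBP1 would largely be phosphorylated and inactivated in MCF7s.

1. This week, sequence the old plasmids and subclone the mutant, ordering it as a synthetic fragment if necessary.
2. In weeks two and three, transduce and select pools alongside empty vector or, better, a version that cannot bind eIF4E. Skip single clones.
3. In week four, titrate dox from 10 to 1,000 ng/mL, then collect at 12, 24 and 48 hours beside your drug, refreshing dox daily. That leaves two weeks for repeats.
4. Blot for cyclin D1, 4EBP1 and phospho-S6K T389, since feedback could shift S6K. Confirm that eIF4G is displaced in a cap pulldown.

Start eIF4E siRNA now as insurance, using two sequences at 10 to 20 nM for 48 to 72 hours. It needs a deep knockdown, but gives reviewers independent evidence.

Save the compound money unless cloning stalls, then consider 4EGI-1 at 25 to 50 µM, accepting its off-target effects. Torin1 would shut down S6K too.

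Measure cyclin D1 mRNA in the same samples, because protein falling early with steady mRNA is harder to dismiss as a consequence of arrest.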